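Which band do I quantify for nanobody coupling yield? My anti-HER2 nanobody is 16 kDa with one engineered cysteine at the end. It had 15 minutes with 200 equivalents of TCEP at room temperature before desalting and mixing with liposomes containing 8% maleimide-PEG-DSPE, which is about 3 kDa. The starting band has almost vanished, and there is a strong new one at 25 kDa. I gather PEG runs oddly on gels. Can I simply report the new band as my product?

Count the lipids in that band before reporting it. The estimate is the mass gained divided by the PEG-lipid mass, so (25 − 16) / 3 gives three. Your intended product belongs near 19 kDa.

Three is also how many thiols you get when TCEP opens the internal disulfide along with freeing the terminal cysteine. Burial does not reliably protect that bond under your conditions, so blaming PEG could hide a protein pinned down in three places.

You can test this directly. Keep your current reaction as a reference, and set up others with the same TCEP excess for 5 minutes at room temperature or 15 minutes on ice. Desalt straight away. Try each with your existing liposomes and with 4% maleimide-lipid plus 4% methoxy-PEG-lipid. Quench with cysteine and run the gel before dialysis. If gentler reduction moves signal from 25 toward 19 kDa, over-reduction is the likely cause.

Report both the fraction of protein coupled and the fraction of conjugate with one lipid. A gel only lets you infer the count, so get a mass spectrum if you need to state it firmly.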